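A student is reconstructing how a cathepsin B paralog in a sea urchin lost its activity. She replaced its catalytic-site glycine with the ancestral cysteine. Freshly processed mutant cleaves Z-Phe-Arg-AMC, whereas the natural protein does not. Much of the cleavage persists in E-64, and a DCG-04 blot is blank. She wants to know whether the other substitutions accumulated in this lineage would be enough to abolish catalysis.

Such data arise when cysteine repair revives catalysis while remaining substitutions may still disturb ligand binding and stability.

1. Do the inhibitor and blot results show that catalysis was abolished? No, a revived paralog can resist E-64, escape labeling, and quickly digest itself.

2. Which comparison decides? Activate mutant and parent briefly and identically, then assay immediately. Require reproducible cleavage that grows with processing and concentration, with the surviving, processed parent and mock activation at background.

3. What follows if that holds? The other substitutions are insufficient to abolish catalysis.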